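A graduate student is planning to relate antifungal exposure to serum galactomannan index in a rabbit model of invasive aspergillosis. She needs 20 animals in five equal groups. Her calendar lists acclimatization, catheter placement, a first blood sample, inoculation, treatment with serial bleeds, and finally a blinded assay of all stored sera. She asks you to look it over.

Question 1. Which change to her calendar matters most, and why?

Answer. She should read baseline results before allocating or inoculating any rabbit. Some uninfected animals have a persistently high index and later resemble nonresponders, making the drug seem weaker. She should test before catheter placement, prespecify a cutoff starting from 0.5, confirm positives with new samples, and replace those remaining positive. A second test, within a day before inoculation, must be read before randomization. Subsequent sera can still be assayed together.

Question 2. Why can't she correct the data afterward?

Answer. High background can hide changes, particularly near the assay ceiling, so subtraction is untrustworthy. She could keep an affected rabbit's drug concentrations but would lose its galactomannan response. Losing two animals would halve a group.

Question 3. How many rabbits should she expect to test?

Answer. She needs 20/(1 − p) on average, where p is the fraction ineligible. If p were 0.2, that would be 25, with more for assurance. Little is known about how common the problem is, and her colony may have none, so she should estimate p from her first shipment.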